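What can a filter tell us about the candidates it never lets us examine? In computational drug screening, receptor models are often kept only if they hold a reference compound in its crystallographic pose. Yet a rejected model can be the best screener, possibly because its pocket suits other compounds.

Likewise, microbiologists who demand DNA fragment patterns from two enzymes lose whole Listeria innocua clones that yield only one, and so underestimate persistence in factories. Each rule mistakes a common trait of good candidates for a necessary one, and the survivors appear to confirm it.

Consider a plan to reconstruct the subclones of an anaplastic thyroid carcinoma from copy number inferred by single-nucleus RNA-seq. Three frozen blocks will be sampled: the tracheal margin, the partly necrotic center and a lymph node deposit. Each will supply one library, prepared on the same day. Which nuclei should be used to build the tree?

Convention would admit those below 5% mitochondrial counts. Like the crystal pose, this describes the familiar case, and like the enzyme requirement, it could delete a lineage. A subclone concentrated in the dying center would seem rare or absent.

Cell death within these tumors can produce mitochondria-rich profiles that include much of the malignant compartment, sometimes most of a block's nuclei. Apply ordinary count floors and doublet removal, but set the mitochondrial limit near 50%, a precedent that has not been optimized. Subcluster the high group and examine its lineage markers and copy number. Seek cleaved caspase-3 staining or a sharply bounded mitochondria-rich region by spatial transcriptomics in adjacent sections, since neither involves isolating nuclei. Remove low-complexity clusters lacking any identity, then build the tree both with and without the supported high group.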